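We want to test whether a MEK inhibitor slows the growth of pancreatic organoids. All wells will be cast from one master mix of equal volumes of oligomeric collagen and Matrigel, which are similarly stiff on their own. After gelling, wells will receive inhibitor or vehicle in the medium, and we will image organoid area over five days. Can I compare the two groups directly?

Your growth curves will come from organoids that start in the same gel and then receive different media. That makes the direct comparison valid.

Mixing collagen with Matrigel causes trouble when the ratio varies between groups and the gels are assumed to be equally stiff. Dilute oligomeric collagen is softer with 50% or 75% Matrigel than alone, even when the ingredients match. A comparison across ratios therefore needs the storage modulus of each pure gel and each blend.

You have one master mix. It may well be softer than your pure collagen, but any softening, whatever its cause, is shared by the inhibitor and vehicle wells. It cannot confound the treatment comparison, and you need no rheometry series to answer your question.

Keep the mix cold and uniform while dispensing, assign wells to treatments at random, and use the same solvent concentration in both groups. Repeat with independent cultures and give the gel recipe in your methods. Then compare growth as planned, and report the difference as the inhibitor's effect in that matrix.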